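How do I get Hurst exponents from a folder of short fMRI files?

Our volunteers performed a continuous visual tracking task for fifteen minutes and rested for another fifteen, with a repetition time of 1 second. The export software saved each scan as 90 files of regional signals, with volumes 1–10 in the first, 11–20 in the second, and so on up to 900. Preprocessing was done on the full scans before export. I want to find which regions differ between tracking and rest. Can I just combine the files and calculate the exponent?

Yes. Put them back in order and analyse each scan in the usual way.

Combining ten-second pieces is a concern when they are picked out of separate trials and the intervening data are dropped. That creates a new signal, whose exponent tends to exceed the original task run's and approach that of similarly segmented rest. Such a signal has to be compared with others assembled the same way.

Your numbering shows that each file starts with the very next volume, and the files were never preprocessed separately. Appending them recovers the original recording exactly, so intact tracking against intact rest is the right comparison.

Here is how to do it with detrended fluctuation analysis.

1. Sort the files numerically, taking care that file 10 does not come before file 2. Append them without rescaling and confirm that you have 900 rows.
2. For each regional signal x, compute Y(k) as the sum of x(i) − mean(x) from i = 1 to k.
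3. Split Y into windows of s samples and subtract a fitted second-order polynomial from each. F(s) is the root mean square of what remains.
4. Repeat for a spread of sizes, perhaps 10 to 200 samples. Windows can cross file boundaries freely.
5. Regress log F(s) on log s across an interval where both conditions look linear. The gradient is your Hurst exponent.
6. Run a paired test of tracking against rest for each region, adjusting for multiple comparisons.

For a quick sanity check, randomly permute the 900 samples, which should bring the estimate to around 0.5. Values above that in the real data indicate persistence over the scales you fitted. As with any task and rest comparison, make sure that the two scans had the same filtering and that head movement does not explain the difference.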